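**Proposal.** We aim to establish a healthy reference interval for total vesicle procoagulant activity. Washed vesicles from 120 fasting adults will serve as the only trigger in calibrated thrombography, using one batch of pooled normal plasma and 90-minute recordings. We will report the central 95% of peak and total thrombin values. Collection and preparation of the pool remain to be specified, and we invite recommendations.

**Review.** An interval depends on its extremes, and your lower extreme consists of very weak stimuli applied to a self-limiting reaction. Wherever an inhibitor can nearly contain the stimulus, the faintest responses become drawn out and poorly reproducible. They may rise above background without ever yielding a usable value.

In this assay, plasma tissue factor pathway inhibitor (TFPI) damps the vesicles enough that most healthy curves may be incomplete. Those donors would have no total thrombin value and an exaggerated peak. Dropping them would push the lower limit upward, so that ordinary people would later appear abnormally low.

The methods should specify TFPI blockade, as simply withholding corn trypsin inhibitor and phospholipid, though necessary, will not secure these samples. Collect the pool in low-contact-activation tubes, for example Sarstedt Monovette 0.106 M citrate, rejecting each first tube. Centrifuge at 2,000 g for 15 minutes, pool, repeat and freeze at −80°C. Treat thawed plasma, calibrator portions included, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Titrate from 100 µg/mL, and state that the interval applies only to blocked plasma. Support for the tube choice is indirect, so accept the batch only after demonstrating flat treated blanks and complete curves from weak donors.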